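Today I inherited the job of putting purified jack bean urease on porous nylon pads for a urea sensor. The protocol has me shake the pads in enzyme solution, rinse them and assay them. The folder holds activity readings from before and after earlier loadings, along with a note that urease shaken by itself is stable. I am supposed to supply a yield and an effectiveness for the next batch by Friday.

The natural first move is to subtract the final activity from the initial activity and call the difference bound. But that assumes every missing unit moved onto a pad. Shaking with a solid can also inactivate enzyme that remains in the liquid. The stability note doesn't settle this, since that tube had no pads in it. I could end up claiming roughly double the real yield and half the real effectiveness, particularly if nylon binds little.

So I need to follow the protein. I'll confirm that our urease is nearly pure, because selective binding from a mixture would spoil that reasoning.

Before loading, I'll measure total milligrams, P₀, and total units, A₀. Afterward I'll pool the supernatant with the rinses and measure P₁ and A₁. My protein blank will be buffer shaken with pads. I'll also look for precipitate, which I would otherwise mistake for bound urease. Then I'll assay the rinsed pads under the same conditions to get their total activity, A_obs.

Next I'll compare a₀ = A₀/P₀ with a₁ = A₁/P₁. If binding is all that happens, they should agree. If a₁ is lower by more than my replicates vary, dissolved urease is being inactivated. The evidence for this effect is narrow, and damage at the solid–liquid interface is only a suspected cause, so I can't predict its size here.

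Either way, my yield will be (P₀ − P₁)/P₀, and my effectiveness will be A_obs/[(P₀ − P₁) × a₀]. I'll label (A₀ − A₁)/A₀ as apparent. For the old runs without protein data, that fraction is just a ceiling on yield, and A_obs/(A₀ − A₁) is a floor on effectiveness.

If specific activity does fall, I'll try a slower shaker setting. I'll compare units per gram of pad before adopting it, since vigorous shaking might still give more active pads.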